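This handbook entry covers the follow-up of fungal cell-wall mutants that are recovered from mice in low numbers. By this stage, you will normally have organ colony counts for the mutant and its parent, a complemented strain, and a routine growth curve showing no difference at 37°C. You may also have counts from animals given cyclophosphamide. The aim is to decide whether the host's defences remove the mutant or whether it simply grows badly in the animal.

Do not assign an immune cause until you have tested growth across the animals' real temperature range. A mouse moves between roughly 36.5°C and 37.8°C daily, and a mutant can be normal at 37°C yet barely grow at 38°C.

1. Culture all three strains at their usual temperature and at 36, 37, 38 and 39°C. These cover drug-cooled, average and active mice, with a margin. Run liquid curves and agar dilution spots, because either alone may understate a defect.

2. Put a calibrated probe into medium in central and edge wells. Aim for ±0.2°C, since an instrument running one degree low can conceal the phenotype.

3. Compute mutant growth rate divided by parent growth rate from three or more independent runs per temperature. This allows for slowing of the parent. Retest any decline at 0.5°C intervals and check that the complemented strain recovers.

4. Log core temperature in treated and vehicle animals from baseline to endpoint, including the dark phase, when it peaks. Cyclophosphamide can lower it by around 1°C. A better growth ratio at treated temperatures warns that cooling could explain rescue.

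5. Report each group's deficit as mean log10 parent burden minus mean log10 mutant burden. Do not treat a strain-by-treatment interaction as proof of immunity, because cooling can also benefit the mutant selectively.

6. Separate the causes experimentally. Either use targeted immune depletion, verified to work without changing temperature, or warm treated animals to control core values. Rescue lost on warming points to temperature. Rescue retained points to immunity or another action of the drug.

Cooling is improbable when relative growth and viability are constant over the logged range. The thermal explanation rests on limited evidence and does not exclude an immune contribution, so establish the threshold and the cooling for each new system.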